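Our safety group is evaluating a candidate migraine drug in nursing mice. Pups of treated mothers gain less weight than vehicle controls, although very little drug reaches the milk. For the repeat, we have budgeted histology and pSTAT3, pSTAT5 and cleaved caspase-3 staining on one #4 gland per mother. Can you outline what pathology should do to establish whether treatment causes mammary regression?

Budget for thoracic #3 as well, with equal priority. Those glands can involute while #4 stains normally, so your present design could wrongly clear the drug. This concern rests on limited genetic evidence, and your repeat can check whether it applies to treatment.

Have pathology inspect all five pairs, record teat use, and process #3 and #4 separately from every mother, including shrunken glands. Compare drug with vehicle at each site, using mothers as replicates. Call involution wherever fewer alveoli coincide with increased pSTAT3 and cleaved caspase-3 and diminished pSTAT5.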